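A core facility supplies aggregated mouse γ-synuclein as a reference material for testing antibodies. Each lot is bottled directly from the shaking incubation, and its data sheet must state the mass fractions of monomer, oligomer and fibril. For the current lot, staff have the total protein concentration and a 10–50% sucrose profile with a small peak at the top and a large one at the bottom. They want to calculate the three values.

The bottom peak arises from fibrils, F, plus any dense oligomers, D. With monomer M and light oligomers L, the mass fractions obey M + L + D + F = 1, but this profile reveals only the sum D + F.

Centrifuging in buffer alone at 100,000g for 30 minutes removes F and leaves D. The supernatant-to-total concentration ratio is therefore s = M + L + D, giving F = 1 − s.

Running that supernatant through the gradient (113,000g, 4 hours) yields its monomer-zone share, m = M/s. Hence M = sm, and L + D = s(1 − m).

This assumes selective, complete fibril pelleting, which needs verifying for the mouse protein with control fibrils and microscopy.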